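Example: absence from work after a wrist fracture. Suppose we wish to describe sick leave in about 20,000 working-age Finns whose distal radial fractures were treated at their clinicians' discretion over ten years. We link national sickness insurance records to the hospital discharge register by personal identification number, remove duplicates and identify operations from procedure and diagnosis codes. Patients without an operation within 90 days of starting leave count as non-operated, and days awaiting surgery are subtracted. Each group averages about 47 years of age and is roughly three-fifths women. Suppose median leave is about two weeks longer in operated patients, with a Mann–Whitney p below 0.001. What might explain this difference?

The two groups were formed by clinical judgement, so the first consideration is why some patients had surgery. Displaced, unstable and intra-articular fractures are preferentially operated on, and these injuries tend to recover more slowly under either treatment. The non-operated group includes many stable fractures needing only a few weeks in a cast. Similar age and sex distributions do not balance severity, and diagnosis codes capture it poorly. Against a recovery lasting a couple of months, this selection could readily produce a two-week gap. Occupation could contribute too, if manual workers are more often offered fixation.

Timing is another candidate, since a patient whose reduction fails in a cast may wait a week or two before surgery restarts recovery. However, those waiting days have been subtracted, which shortens the operated group's leave and cannot create its excess. Operations after 90 days should be too uncommon to move the non-operated median much.

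The insurance records also omit very short absences, because Finnish sickness allowance begins after a waiting period of about ten working days. The missing patients probably have mostly mild, non-operated fractures, so their omission would tend to narrow the gap. This limits the description to compensated leave without explaining the difference.

The likeliest explanation is therefore confounding by indication: operated patients had worse fractures to begin with. Postoperative soreness, lifting restrictions and surgeons' customary certificate lengths may add to it, since recorded leave reflects what is prescribed as well as actual capacity to work. The small p value makes chance implausible but does not separate these causes. The finding stands as a description, with operated patients taking about two weeks more leave, but it does not show that surgery would delay return to work for a given fracture.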